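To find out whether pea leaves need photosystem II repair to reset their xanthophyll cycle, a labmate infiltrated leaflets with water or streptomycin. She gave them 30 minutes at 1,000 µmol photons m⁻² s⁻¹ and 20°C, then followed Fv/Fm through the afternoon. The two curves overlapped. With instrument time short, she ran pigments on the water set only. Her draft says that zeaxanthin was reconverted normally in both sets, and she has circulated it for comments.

The claim about the treated leaflets needs their own pigment data. Streptomycin can slow zeaxanthin epoxidation after a stress too mild to separate the Fv/Fm curves. Nor is it enough that the epoxidase is nuclear-encoded, because the effect appears indirect and may follow the repair block itself. I would repeat the work as follows.

1. Infiltrate dark-adapted leaflets for one hour with water or 3 mM streptomycin and apply the same exposure. Allow recovery at 10–20 µmol photons m⁻² s⁻¹, as the enzyme is not fully active in darkness.
2. Sample both sets before exposure, at its end, and at intervals up to four hours. Darken each sample for five minutes, read Fv/Fm, and freeze that same tissue for HPLC. This is the essential change.
3. Express zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) as DEPS = 100 × (Z + 0.5A)/(V + A + Z). Comparable peaks with a slower fall under streptomycin indicate reduced epoxidation. Use pilot variance to choose enough replicates to detect about ten percentage points.
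4. Confirm uptake with a severe treatment, such as eight hours at 2,000 µmol photons m⁻² s⁻¹ and 4°C, followed for 16 hours. The drug should prevent Fv/Fm recovery. Otherwise, an unchanged DEPS could simply reflect poor delivery.
5. Check for direct inhibition by following epoxidation in thylakoids from preilluminated leaves, with and without added streptomycin. No inhibition is expected.
6. Before suggesting that the enzyme is degraded, immunoblot it and the D1 protein, with PsbS and the large Rubisco subunit as stable controls. Use total leaf extracts, since about half of the epoxidase can be stromal. Its loss is known only under severe, cold stress.

Support for the mild-stress effect is still narrow, and it may not extend to other translation inhibitors. Her paired curves will show whether it occurs here, but they will not prove that repair is the cause.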